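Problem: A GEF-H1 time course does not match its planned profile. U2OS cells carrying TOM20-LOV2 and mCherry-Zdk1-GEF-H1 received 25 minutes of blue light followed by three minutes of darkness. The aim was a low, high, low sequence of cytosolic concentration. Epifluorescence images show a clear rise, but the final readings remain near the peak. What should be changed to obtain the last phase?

Change the anchor first. Plain TOM20-LOV2 tends to aggregate and can recapture GEF-H1 poorly despite good release and fast dark reversion. Place moxBFP between coiled-coil linkers, between TOM20 and LOV2, and image it last because its excitation activates LOV2. The benefit is unquantified, so run a pilot with about half an hour of darkness. For each cell, calculate R = (F_lit − F_end)/(F_lit − F_base) from bleach-corrected lit, final and baseline cytosolic signals. Keep cells with R near 1 and restored mitochondrial labeling. Expect to lose about half, and report the count.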